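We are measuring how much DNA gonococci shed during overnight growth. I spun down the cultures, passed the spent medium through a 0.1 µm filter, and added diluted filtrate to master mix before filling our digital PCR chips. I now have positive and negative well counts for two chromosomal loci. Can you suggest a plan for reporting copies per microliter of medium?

These counts arise as DNA fragments settle randomly into wells and amplify. When whole gonococci are present, master mix can rupture them and inflate the apparent free DNA, so they should enter the wells ahead of the reagents. Your filter removed the cells, which makes your premixed runs suitable as they stand.

For each locus, take −ln(fraction of wells negative), divide by the well volume in microliters, and multiply by the overall dilution from medium to reaction. Report both values as extracellular copies per microliter of filtered medium.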